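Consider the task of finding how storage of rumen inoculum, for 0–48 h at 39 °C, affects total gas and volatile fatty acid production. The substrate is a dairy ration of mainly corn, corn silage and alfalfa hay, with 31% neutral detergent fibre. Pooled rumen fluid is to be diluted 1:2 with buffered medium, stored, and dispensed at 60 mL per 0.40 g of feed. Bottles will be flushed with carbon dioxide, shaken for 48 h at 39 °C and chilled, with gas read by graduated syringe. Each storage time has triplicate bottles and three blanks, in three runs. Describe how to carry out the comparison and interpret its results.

Your inoculum will keep fermenting its own residual feed during storage, so its background changes with age. Split one diluted pool per run, store it anaerobically with venting, and mix before dispensing. At each storage time, record pH, sample starting volatile fatty acids, and fill the three feed bottles and three blanks from the same portion. Give every set its own full 48 h incubation.

Read gas at 39 °C before chilling, because cooling contracts the headspace and dissolves more carbon dioxide. Then chill, measure pH and sample for acids. Subtract the matching blanks and express both yields per gram of feed dry matter, comparing each storage time with fresh inoculum within its run.

You might wonder whether stopping at 48 h penalises slower inocula. This ration is rich in starch and only 31% fibre, so an active inoculum should be near its plateau by then. A few extra hours of lag would cost little, and a large shortfall would require a long delay or loss of fibre-degrading activity, which would itself be real storage damage. The endpoint is therefore suitable.

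Read unchanged net gas and acid yields as preserved 48 h fermentative capacity, although early rates may still differ. A fall in both means storage has impaired the inoculum, most likely at the longer times as the microbes starve. If gas falls while total acids hold, check for a shift towards propionate, which yields less gas. The longest storage time with both yields acceptably close to fresh is your practical limit.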